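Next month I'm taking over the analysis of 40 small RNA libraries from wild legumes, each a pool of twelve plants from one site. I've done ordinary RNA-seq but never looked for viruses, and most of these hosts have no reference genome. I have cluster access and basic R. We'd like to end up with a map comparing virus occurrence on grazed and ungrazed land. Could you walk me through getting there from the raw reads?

I'd use VirusDetect, which works without a host genome, but base the map on RT-PCR. Infected plants can yield so few viral small RNAs that even deep libraries look negative. Try two libraries first.

1. Trim the kit's adapter with cutadapt, keep 18 to 30 nt reads, and check with MultiQC.
2. Run VirusDetect, skipping host subtraction where necessary. For sparse results, try Velvet with k-mers of 13 to 21.
3. Search contigs with BLASTn and BLASTx against full databases to exclude plant sequences.
4. Map all libraries to the viral contigs and known local viruses with Bowtie, allowing one mismatch. Look for broad coverage and 21 to 22 nt reads on both strands.
5. Test all 40 pools for each candidate by RT-PCR, including sequencing negatives, and sequence the products. Traces of viruses abundant in other libraries may be spillover.
6. Map detections using sf and ggplot2, and compare grazing by logistic regression, allowing for host. Without RT-PCR, allow for depth too, and label negatives "not detected by small RNA sequencing", never uninfected.

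Each pool gives presence at a site, while prevalence requires testing individual plants. Get coordinates, species, batch records and any saved extracts before the handover.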